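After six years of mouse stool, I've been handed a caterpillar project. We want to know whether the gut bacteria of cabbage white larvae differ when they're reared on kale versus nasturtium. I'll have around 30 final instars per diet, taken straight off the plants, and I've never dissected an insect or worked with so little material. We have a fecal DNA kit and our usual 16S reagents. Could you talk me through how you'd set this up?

Treat this as a low-biomass study. Caterpillar guts often hold few bacteria, mostly passing through with food, and plenty of chloroplasts. Spread collection over at least six to ten plants per diet, account for plant or cage in the analysis, and sample leaves from each.

Practice on spares, then use actively feeding larvae, since they empty their guts before pupating. Chill each for ten minutes, rinse in 70% ethanol and sterile water, and pin it in sterile PBS. Cut shallowly along the back with fine scissors and lift out the large green tube. Keep the midgut with its contents, weigh it and freeze it, cleaning tools with bleach and sterile water between animals.

Your fecal kit should work if it includes bead beating. Extract guts individually, elute in 30 to 50 µL, and mix diets across batches. Work away from mouse samples with fresh reagents, and sequence dissection blanks, extraction blanks and a diluted mock community.

Your usual primers alone may return mostly plant reads. Sequence a pilot of four larvae per diet using chloroplast-avoiding 799F/1193R at about 30 cycles, gel-purifying the bacterial band away from the longer plant mitochondrial product. Success varies between plants, so check both diets. If plant reads still dominate, block the remaining organelles in the first PCR with 3′ C3-spacer oligos or PNA clamps (0.5 to 1 µM PNA), checked against both plants, and compare with unblocked libraries for lost taxa. Your usual primers with plastid and mitochondrial clamps are an alternative, but use one protocol for both diets.

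Add 16S qPCR, corrected for organelle reads, to estimate bacterial load. If loads are low and guts mirror their leaves, any diet difference probably reflects what they swallowed.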